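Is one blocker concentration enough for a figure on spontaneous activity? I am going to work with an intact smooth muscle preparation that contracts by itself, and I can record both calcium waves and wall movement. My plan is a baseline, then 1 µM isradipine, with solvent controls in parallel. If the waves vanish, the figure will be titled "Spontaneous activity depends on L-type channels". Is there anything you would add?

What catches my eye is that your title names a channel while your design contains just one dihydropyridine. In isolated mouse renal pelvis, your treatment does abolish detectable Ca²⁺ waves within minutes. Substitute 1 µM nicardipine, an equally standard L-type blocker, and the waves keep most of their frequency and propagation, so you would write the opposite title. Isradipine perhaps owes part of its effect to T-type block. Your tissue may or may not show the same split, and solvent controls cannot tell you.

The most valuable addition is therefore nicardipine. Here is how I would arrange it.

Use separate preparations for isradipine, nicardipine, the T-type blocker TTA-A2 and vehicle, and compare each with its own baseline.

For contractions, apply 1 nM, 10 nM, 100 nM, 1 µM and 10 µM in turn. Wait ten minutes after each addition and then record for five, keeping the same schedule for vehicle.

For imaging, collect ten minutes of baseline followed by twenty minutes at 1 µM. Measure how often waves occur and how far they travel. Amplitude alone can mislead, since nicardipine can weaken the signal at the distal end of the renal pelvis while the rhythm continues.

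Analyse wall movement too. Irregular contractions can outlast visible waves under isradipine, so losing the waves would not by itself show that all activity had stopped.

If TTA-A2 makes waves rarer or shortens their travel, you have evidence for a T-type contribution. You still won't know what isradipine is blocking, as this design detects a disagreement between drugs without identifying the channel behind it.

Then choose your title. If both dihydropyridines suppress activity below 1 µM, say that the results support L-type dependence. If isradipine works and nicardipine doesn't, call the figure "Spontaneous waves are isradipine-sensitive and nicardipine-resistant" and leave the channel out.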